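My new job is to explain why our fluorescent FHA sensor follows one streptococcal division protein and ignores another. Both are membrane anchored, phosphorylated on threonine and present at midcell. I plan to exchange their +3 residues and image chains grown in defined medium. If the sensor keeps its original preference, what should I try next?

The experiment assumes that the difference between two large partners lies in one tiny segment. When recognition also draws on distant surfaces, or on how much of each partner is available, that segment can move without taking the preference along.

Here each protein keeps nearly everything it had, so an unchanged preference would be unsurprising. Cycling through further substitutions could waste months.

The local phosphopeptide alone does not choose an FHA sensor's target in cells. After confirming that both mutants are phosphorylated, I will model each entire protein with the domain. Both may dock confidently, so I need to compare interfaces and predicted aligned errors for contacts unique to the recruiter. Then I will change about two contact residues on the substrate, on the sensor, and on both, checking phosphorylation, sensor abundance and aggregation. Alongside this I will image domains with other peptide preferences, since convergence on one protein would suggest that phosphosite supply matters.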